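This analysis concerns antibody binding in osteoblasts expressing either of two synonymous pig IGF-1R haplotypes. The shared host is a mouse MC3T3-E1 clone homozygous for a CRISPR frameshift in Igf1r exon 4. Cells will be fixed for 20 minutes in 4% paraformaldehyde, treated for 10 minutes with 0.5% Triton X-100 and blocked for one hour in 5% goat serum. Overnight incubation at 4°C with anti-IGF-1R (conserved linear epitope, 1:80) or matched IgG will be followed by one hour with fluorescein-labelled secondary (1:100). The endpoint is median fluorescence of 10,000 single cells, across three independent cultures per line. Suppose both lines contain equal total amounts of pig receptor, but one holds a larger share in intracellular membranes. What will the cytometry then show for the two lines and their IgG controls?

Your staining conditions determine which receptor pool gets counted. Paraformaldehyde fixes the receptor in place, and 0.5% Triton opens both the plasma membrane and internal membranes. With an overnight incubation, the antibody should reach receptor in the endoplasmic reticulum, Golgi and endosomes as well as at the surface. The cytometer then sums fluorescence over each cell, regardless of location.

Because the epitope is conserved, I did consider binding to residual mouse receptor or other host proteins, which matched IgG would not reveal. A homozygous exon 4 frameshift should leave little receptor, however, and both lines come from the same clone, so any truncated product or cross-reacting protein should contribute equally. That background would have to differ substantially between the lines to create a difference, and nothing here suggests it would. Staining the untransfected knockout would tell you how much of the signal is specifically pig receptor.

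The other possibility is unequal recovery of the two pools through detergent extraction or epitope masking. Twenty minutes of fixation should retain most of this large transmembrane protein, and a linear epitope is relatively insensitive to folding. As a rough illustration, moving 30% of the receptor into a pool detected 20% less efficiently would lower the signal by only about 6%. A large separation would require much more selective loss than I would expect.

You should see approximately equal median fluorescence in the two lines, with largely overlapping histograms, both shifted above their similarly low IgG controls. That correctly reflects their equal total receptor, and the line with more intracellular receptor will not look appreciably dimmer. If you also want to detect the difference in location, stain live, unpermeabilized cells on ice with an antibody to an extracellular epitope, where that line should give the lower signal.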